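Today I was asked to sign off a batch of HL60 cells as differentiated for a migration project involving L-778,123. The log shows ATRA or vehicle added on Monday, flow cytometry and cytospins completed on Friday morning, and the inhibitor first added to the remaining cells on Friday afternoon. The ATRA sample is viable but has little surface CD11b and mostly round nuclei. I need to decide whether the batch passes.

I first need to know whether anything could have hidden maturation from these assays. The inhibitor's name makes me pause, because cells that differentiate in continuous L-778,123 can lack surface CD11b and nuclear lobes despite strong granulocytic transcription. Had it been present during induction, I would decide from mRNAs and confirm with a 24-hour exposure followed by washout.

The order of events settles that concern. Both measurements were finished before the compound went in, so the cells I am judging never encountered it. It cannot have affected their staining or their nuclei, and there was no inhibitor in those samples to wash away.

I will therefore apply our ordinary acceptance criteria. I will check the antibody's positive control, gate live singlets, compare CD11b with the vehicle culture, and review the slides. Provided the stain worked, I will record poor differentiation and fail the batch. I will also flag Friday afternoon's migration work as using poorly differentiated cells, and ask for a new induction with fresh ATRA.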